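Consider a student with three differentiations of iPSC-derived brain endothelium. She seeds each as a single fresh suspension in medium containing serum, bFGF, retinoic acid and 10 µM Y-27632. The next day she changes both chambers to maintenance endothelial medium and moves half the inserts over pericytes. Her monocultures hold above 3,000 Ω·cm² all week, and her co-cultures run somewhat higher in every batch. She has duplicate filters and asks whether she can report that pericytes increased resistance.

When would we distrust such an increase? The trouble comes when endothelial cells, fresh or thawed, go onto filters without ROCK inhibitor. Their resistance can end up around half of what it should be, and it tends to sag within days. Pericytes bring it back, and the experimenter mistakes recovery for induction.

Now look at her seeding medium. Y-27632 is that inhibitor, and every filter had it for the first day. It was removed before the pericytes were involved, and her controls stayed high throughout the week. She has a sound baseline, so the ordinary comparison is the right one.

She subtracts the blank from each reading, multiplies by membrane area, and averages her duplicate filters. She then compares co-culture with monoculture within each differentiation, giving three independent pairs. She shows the absolute peaks, scales each time course to its own batch's monoculture peak, and gives the difference with its uncertainty.

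She can report the increase as evidence that pericytes further tightened the paracellular barrier in this line, with no additional plating experiment.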